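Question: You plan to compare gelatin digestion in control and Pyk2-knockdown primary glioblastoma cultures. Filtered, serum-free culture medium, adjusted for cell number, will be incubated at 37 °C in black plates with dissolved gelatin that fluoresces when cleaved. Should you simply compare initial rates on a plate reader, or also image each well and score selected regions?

Model answer: Serum proteases would be the usual concern, but this medium contains no serum. The design resembles the coverslip assay, where a deposited film can be pulled away and its absence mistaken for digestion. In that assay, Pyk2-knockdown cells can tear gelatin that controls leave in place, probably by pulling harder, so tears must be scored separately before thresholding.

That error requires an attached layer and something to dislodge it. Here the gelatin is in solution, filtration has removed the cells, and the signal comes from cleavage itself. Imaging would add nothing. Use the plate reader, subtract the usual medium-only blank, and compare initial slopes across independent cultures as a measure of secreted gelatinase activity.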